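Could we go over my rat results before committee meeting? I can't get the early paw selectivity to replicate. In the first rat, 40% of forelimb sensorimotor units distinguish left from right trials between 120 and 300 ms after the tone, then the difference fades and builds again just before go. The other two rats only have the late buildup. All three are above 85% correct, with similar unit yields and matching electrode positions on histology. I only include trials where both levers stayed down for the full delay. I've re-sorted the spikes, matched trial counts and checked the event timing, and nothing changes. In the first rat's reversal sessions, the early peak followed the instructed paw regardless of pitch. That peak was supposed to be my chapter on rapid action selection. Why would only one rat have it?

My best bet is that the first rat moves just after the tone. He could shift his weight or press harder with one paw while both levers stay down, and sensorimotor cortex would reflect that. A brief postural adjustment would explain why the peak fades and why it follows the paw through reversal, which rules out pitch but not movement.

Take any analog lever signals or video from 0 to 400 ms, relative to a pre-tone baseline. Frame differences around the paws, shoulders and head are enough to start. The movement may be too small to see, so decode the instructed paw from these signals in each rat's accepted trials, using cross-validated LDA against shuffled labels. If only his motion predicts the paw, that's suggestive but not proof. Check whether the peak scales with that movement, aligns better to its onset than to the tone, and shrinks on his stillest trials. Without such records, say that small movements aren't excluded, and run a few sessions with force sensors and high-speed video, or forelimb EMG, if he's still available. Video alone can miss tensing.

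If he really is still, he may choose early while the others wait, since the delay allows either strategy. Occasional early go signals would test that, as he should be accurate sooner than they are.

For committee, lead with the late buildup, which replicates in all three, and run the same motion check on that window. Present the early peak as a one-rat observation with these tests attached. I wouldn't call it rapid selection yet, but separating selection from posture could still make a good chapter.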